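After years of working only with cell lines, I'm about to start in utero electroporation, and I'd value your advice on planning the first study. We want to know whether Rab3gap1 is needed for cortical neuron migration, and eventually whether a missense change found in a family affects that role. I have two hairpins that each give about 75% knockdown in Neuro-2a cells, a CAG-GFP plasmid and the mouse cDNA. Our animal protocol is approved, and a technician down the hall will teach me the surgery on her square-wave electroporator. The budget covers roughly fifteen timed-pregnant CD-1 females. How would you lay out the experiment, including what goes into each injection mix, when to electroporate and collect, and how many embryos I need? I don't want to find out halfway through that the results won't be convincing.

I'd electroporate at E14.5, collect at E18.5, and establish knockdown and rescue before testing the variant.

1. Make the cDNA hairpin-resistant, put it under CAG, and confirm resistance in Neuro-2a cells. Rab3gap1 and its partner Rab3gap2 stabilise each other, so the cDNA alone might not rescue. Compare soluble Rab3gap1 with and without CAG-Rab3gap2.
2. Prepare five endotoxin-free mixes: scrambled hairpin, hairpin 1, hairpin 2, hairpin 1 plus cDNA, and hairpin 1 plus cDNA and Rab3gap2. Use 1 µg/µl hairpin, 0.5 µg/µl GFP and 0.5 µg/µl of each cDNA, equalising DNA with empty vector, with Fast Green.
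3. Inject about 1 µl into one lateral ventricle. Start with five 50 ms pulses at 35 V, one second apart, using 5 mm paddles.
4. Allow three females for practice, eight for the experiment and four for losses or a postnatal check. Aim for six to eight good brains per group from at least three litters, expecting about half of injected embryos to be usable. Run two mixes per dam, one per horn, recording positions.
5. Blindly score GFP cells in ten bins across three matched sections per brain. Treat each embryo as one replicate and account for litter.

Hairpins can impair migration through off-target effects, so rescue is your key result. If only the pair rescues, add a hairpin plus Rab3gap2 control. If both rescues fail, adjust the cDNA dose, then try CRISPR. Collection at P7, if your protocol allows, distinguishes delay from lasting arrest.

The variant will probably need another cohort, compared alongside wild type at matched expression, with a cDNA-only control. Include Rab3gap2 if needed, though it may mask variant instability.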